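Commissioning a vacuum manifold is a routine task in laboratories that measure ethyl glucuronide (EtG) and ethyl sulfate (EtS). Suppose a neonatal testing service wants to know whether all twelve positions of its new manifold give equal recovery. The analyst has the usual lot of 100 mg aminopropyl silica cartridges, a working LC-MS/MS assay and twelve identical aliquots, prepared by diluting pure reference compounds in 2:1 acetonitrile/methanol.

The choice of eluent depends on what else enters the cartridge. When meconium extract is loaded, ammonia in methanol releases interfering material along with the analytes. Such samples call for staged elution, in which ammonia in acetonitrile collects EtS, 1% formic acid in methanol removes impurities, and 3% collects EtG.

These aliquots contain only reference compounds and solvent. There is no biological material to separate, and extra fractions would add handling that could obscure differences between positions. A single elution with methanolic ammonia is appropriate and should recover nearly all of both compounds.

1. Prepare 5% ammonium hydroxide in methanol by volume. Make it fresh, because ammonia evaporates.
2. Fit a cartridge at each position. Condition it with 1 mL methanol, followed by 1 mL of 1% aqueous formic acid.
3. Load one aliquot per cartridge, keeping the vacuum setting constant.
4. Wash with 1 mL methanol, discard the wash, and dry under vacuum for 3 minutes.
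5. Elute both analytes into one vial with 1 mL of the methanolic ammonia.
6. Add equal amounts of deuterated standards to the eluates. Adding them before loading would compensate for the very losses being measured.
7. Evaporate under nitrogen at 50 °C and reconstitute in 100 µL of 0.1% aqueous formic acid.
8. Inject alongside an unextracted reference containing the same nominal amounts in the same final volume.

For each position, percentage recovery is 100 times the ratio of analyte to internal standard in the eluate, divided by that ratio in the reference. Repeat any low position with a new cartridge, and inspect its seal and flow if it stays low. The results describe how evenly the manifold performs. They do not establish the cleanliness of patient extracts.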